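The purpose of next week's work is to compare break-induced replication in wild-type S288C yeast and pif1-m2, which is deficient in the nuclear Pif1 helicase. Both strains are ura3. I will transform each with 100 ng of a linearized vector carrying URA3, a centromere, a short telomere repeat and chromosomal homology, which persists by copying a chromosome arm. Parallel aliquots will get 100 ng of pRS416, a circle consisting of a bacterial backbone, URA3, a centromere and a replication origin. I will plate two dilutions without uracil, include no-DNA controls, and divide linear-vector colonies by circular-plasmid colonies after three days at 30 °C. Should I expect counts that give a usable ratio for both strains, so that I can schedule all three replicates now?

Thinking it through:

Your ratio needs a dependable denominator, so consider pRS416 first. It replicates from its own origin using ordinary replication forks and, being circular, needs neither telomeres nor break repair. Nuclear Pif1 is not required to maintain such a plasmid. With a routine efficiency of 100,000 to a million transformants per microgram, 100 ng should give roughly 10,000 to 100,000 colonies before dilution. Any general difference in competence between strains should largely cancel in the ratio.

Slow growth could make a three-day count misleading, because complete loss of Pif1 damages mitochondrial DNA and produces petites. However, pif1-m2 retains the mitochondrial form, so both strains should form countable colonies on time. Both are ura3, and your no-DNA plates will reveal any background growth.

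The numerator should fall in the mutant, since Pif1 supports the long stretch of synthesis needed to copy a chromosome arm. Could it fall to zero? The allele leaves some nuclear activity, and its defect in break-induced replication is partial. As an illustration, if the linear vector gave a few percent of the circular yield, you would have hundreds to thousands of wild-type colonies, and even a tenfold drop would leave tens to hundreds. Fifty colonies carry a counting error of about 14 percent, which is small beside a severalfold effect. Your two dilutions give you room to cover that range.

The mutant also adds telomeres to broken ends more readily, which might rescue a vector without copying the arm. But a capped fragment must still replicate to form a colony, and you list no origin on the linear vector. As described, it has to acquire one from the chromosome, so telomere addition alone should not supply colonies.

I think you can reasonably expect usable ratios from both strains, with a lower value in pif1-m2. The exact counts will depend on your transformation efficiency, but I am fairly confident that they will be adequate. Schedule all three replicates and proceed as planned.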